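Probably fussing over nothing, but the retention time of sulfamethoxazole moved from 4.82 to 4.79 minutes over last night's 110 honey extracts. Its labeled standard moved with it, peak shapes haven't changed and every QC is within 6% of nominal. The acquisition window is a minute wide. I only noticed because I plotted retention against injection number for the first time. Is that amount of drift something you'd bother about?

No, I wouldn't bother about it. A shift of 0.03 minutes is under two seconds, or about 0.6%, which is very good over 110 honey extracts and typical of small changes in temperature or mobile phase overnight. The labeled standard tracked it, the QCs passed and the peak is comfortably inside its window.

Report the batch and keep the plot as a baseline. I'd only look again if the shift built up across batches to around 0.1 minutes, or came with rising pressure or poorer peak shape, when a fresh guard column would be the first thing to try.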